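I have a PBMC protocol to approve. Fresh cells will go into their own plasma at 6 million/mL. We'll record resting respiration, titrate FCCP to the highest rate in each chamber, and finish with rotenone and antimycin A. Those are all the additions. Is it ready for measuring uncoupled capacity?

Titrating to a maximum catches my eye, because a dose that wins on one reading can spoil a subsequent one. In permeabilized PBMCs, digitonin gives a biphasic curve with succinate and ADP, and its peak dose lowers uncoupled capacity by an unknown mechanism. There I would choose a dose that left uncoupled and ADP-stimulated rates high and matched.

But that requires digitonin, and these cells never meet any. The only thing titrated is FCCP, whose peak is itself the measurement. I'll approve the protocol as written, taking the highest FCCP rate and subtracting the residual rate.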